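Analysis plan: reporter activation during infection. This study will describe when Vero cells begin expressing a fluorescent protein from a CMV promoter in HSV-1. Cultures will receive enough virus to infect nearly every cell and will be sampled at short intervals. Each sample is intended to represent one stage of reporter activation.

Because simultaneous entry at 37°C still leaves onsets scattered across more than three hours, closely spaced samples would blend expressing and nonexpressing cells. We will therefore adsorb virus for one hour at 4°C, then shift rapidly to a sustained 39°C, the change that tightens onset most. We will use a multiplicity of 20 rather than 5 and run time-matched mocks at 39°C to account for heat. From images taken every ten minutes, we will report the median, interquartile range and full span of onset. Conclusions will cover the reporter only, unless single-cell RNA staining confirms tighter native transcription.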